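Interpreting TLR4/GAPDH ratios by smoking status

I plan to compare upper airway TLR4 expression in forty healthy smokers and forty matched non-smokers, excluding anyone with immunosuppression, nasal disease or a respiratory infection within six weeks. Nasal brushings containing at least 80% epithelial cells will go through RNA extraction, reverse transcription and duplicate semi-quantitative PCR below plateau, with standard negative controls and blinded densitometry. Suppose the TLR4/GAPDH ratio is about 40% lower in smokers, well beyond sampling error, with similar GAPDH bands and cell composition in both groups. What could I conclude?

Your bands reflect TLR4 and GAPDH transcripts from every cell on the brush, so I would first consider leukocytes, which can carry much more TLR4 message than epithelium. A small minority could contribute appreciably, but a false 40% drop would require substantially fewer of them in smokers. Your similar cell composition argues against that, and smoke would more likely recruit them.

The denominator could also mislead, but GAPDH would have to rise about 1.7-fold to produce your result alone. Similar bands below plateau, from comparable RNA input, make that unlikely. If TLR4 expression were really unchanged, you should therefore see similar ratios in both groups.

Nasal cells may not mirror bronchial or alveolar cells, but your question concerns the upper airway, which you are sampling directly, so that does not weaken the comparison.

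You could conclude that healthy smokers have roughly 40% less TLR4 mRNA, relative to GAPDH, in their predominantly epithelial nasal brushings than matched non-smokers. Lower epithelial expression is the likeliest explanation. The association is consistent with suppression by smoke, although causation, reduced receptor protein, weaker LPS responses and any extension to the lung would each need their own evidence.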